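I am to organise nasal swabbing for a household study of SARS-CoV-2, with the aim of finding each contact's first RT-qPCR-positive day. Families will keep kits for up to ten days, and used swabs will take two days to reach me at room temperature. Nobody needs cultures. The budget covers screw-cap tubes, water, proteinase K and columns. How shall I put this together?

Those two days bother me, because my target will be sitting in a biological fluid that is still active. Whatever is fragile in such a mixture tends to be undercounted. Drug analysts meet this when a metabolite disappears during long plasma preparation, probably by decomposing, and seems never to have circulated.

For me, the likely culprits are nasal RNases. The earliest, faintest positives would go first, and I would date infections too late. I can't say by how much.

So the proteinase K goes into the kits, ready to meet the swab. My instinct says that dilute enzyme won't survive in plain water, but it stays active for well over my ten days at room temperature. I'll dispense 20 µL of 20 mg/mL stock per 1 mL of nuclease-free water. That should protect the RNA for three days, though the evidence is slim. I'll heat returned tubes unopened, for 30 minutes each at 37°C and 75°C, and regard them as infectious until I've validated that step.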